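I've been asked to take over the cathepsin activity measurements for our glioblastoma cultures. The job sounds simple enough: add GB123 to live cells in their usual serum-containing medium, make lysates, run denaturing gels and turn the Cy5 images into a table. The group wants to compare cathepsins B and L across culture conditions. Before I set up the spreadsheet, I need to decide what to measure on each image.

These images arise from whatever dye stays with a protein through SDS-PAGE, and that includes more than probe that reacted with an enzyme. I should expect a strong band around 66 kDa, seemingly serum albumin, even from GB125, the analog without a warhead. Totaling a lane would therefore exaggerate activity. I'll label sister cultures with GB123 and GB125, run them next to each other, and set aside anything strong in both. My table will have one column for cathepsin B and another for cathepsin L, each measured from its own bands much lower down.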